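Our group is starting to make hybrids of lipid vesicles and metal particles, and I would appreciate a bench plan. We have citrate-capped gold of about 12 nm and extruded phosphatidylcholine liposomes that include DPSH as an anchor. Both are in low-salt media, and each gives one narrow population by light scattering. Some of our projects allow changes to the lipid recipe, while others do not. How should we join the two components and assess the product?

The usual approach is to stir the two together and rely on gold's affinity for thiols. It is unreliable because DPSH carries a negative phosphate, and in low salt the membrane repels citrate gold before any bond can form. The essential step is to turn the vesicles positive beforehand.

1. Read their zeta potential in your working medium. If it is negative, take one of the next two routes.
2. Where the recipe can change, extrude DOPC, DOTAP and DPSH at a mass ratio of 65:25:10, and confirm a positive reading. Deliver 100 µL at 3 mg/mL into 220 µL of stirring colloid containing roughly 1 mM gold atoms. Continue stirring for two hours at room temperature.
3. Where it cannot change, titrate liposomes at 9 mg/mL with 1 M HCl until their zeta potential is positive, possibly near pH 2. Add them to the gold at the same volume ratio, 50 µL every three minutes. Stir for two hours, dialyze overnight against cold Tris, and check the pH. The gold stays attached after the acid leaves. Never acidify the colloid alone, as it clumps within minutes.
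4. Try several ratios and select the greatest loading that does not aggregate.
5. Measure the product beside bare vesicles and plain colloid. Require a Z-average increase of roughly 15–45 nm together with polydispersity of about 0.2 or less and no gold or aggregate peak. Movement of the fitted vesicle peak alone is insufficient.
6. For DOTAP samples, also expect around +15 mV and a plasmon red shift near 10 nm after subtracting liposome background. Zeta potential cannot confirm attachment after the acid route.

These values have a narrow basis, so adjust them for your materials. They do not demonstrate complete coverage, and support for Au–S bonding is indirect. Include thiol-free vesicles, particularly because DOTAP binds gold on its own.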